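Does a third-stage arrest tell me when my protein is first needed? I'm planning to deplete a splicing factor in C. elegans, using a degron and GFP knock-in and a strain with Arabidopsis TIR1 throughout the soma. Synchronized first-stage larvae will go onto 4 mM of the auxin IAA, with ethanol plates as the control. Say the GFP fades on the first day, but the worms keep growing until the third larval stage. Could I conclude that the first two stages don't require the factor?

No. Test the auxin K-NAA alongside IAA before you attach any meaning to that stage.

In larvae with TIR1 throughout the soma, depleting the growth regulator DAF-15 stops development one stage earlier on IAA than on K-NAA. With NHR-25 as the target, 4 mM IAA arrests most larvae and 4 mM K-NAA arrests none. That doesn't make IAA the safe choice, because NHR-23 depletion kills some larvae only on K-NAA. I can't predict which pattern, if any, your factor follows, but if the auxins differ for it, your "first requirement" would partly reflect which bottle you opened. Fading GFP doesn't rule that out.

Here is how I would set it up:

1. Share one synchronized batch among 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium. Diluting a 400 mM IAA stock leaves 1% ethanol.
2. Give the untagged TIR1 parent those four treatments too, as a toxicity check.
3. Watch at least 100 worms per condition for four days. Note how many arrest, the stage at which they do so, and the gonads of any that mature.
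4. Allow two hours or longer before assessing GFP, since certain TIR1 constructs need that time.

If both auxins stop the worms at the third stage and the controls thrive, you can use either for this strain and trait. If they disagree, repeat with newly poured plates and give each result under the name of its auxin.

Where early development looks normal on both, image those early stages at 4 mM. Any remaining signal makes their normal growth inconclusive. Even without a signal, a little protein could be doing the job, so try a null allele, remembering that its mothers may supply some product.

Run both auxins, and word your finding as the stage at which depletion arrests larvae on each.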